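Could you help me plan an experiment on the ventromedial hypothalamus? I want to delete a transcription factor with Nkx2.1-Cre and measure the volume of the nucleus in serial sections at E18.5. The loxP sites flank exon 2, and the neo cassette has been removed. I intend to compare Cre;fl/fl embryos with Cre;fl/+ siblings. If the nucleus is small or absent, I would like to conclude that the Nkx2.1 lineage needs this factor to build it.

Keep the Cre-negative fl/fl embryos and section them too, because your conclusion depends on them. One floxed allele of Lhx5 leaves homozygous mouse embryos without a brain nucleus whether or not they carry Cre. It too has intronic loxP sites and no cassette. The Cre;fl/+ embryos have the nucleus, so your proposed comparison would make that defect look lineage-specific. Nobody knows how many other alleles do this.

1. Cross Cre;fl/+ with fl/+ mice. With unlinked loci, expect one embryo in eight to be Cre;fl/fl and another one in eight to be Cre-negative fl/fl.

2. Collect a few Cre-negative homozygotes alongside stage-matched wild-type, Cre;fl/+ and Cre;fl/fl littermates.

3. Stain all four groups for the factor at an earlier stage, when the precursors normally express it and are still present. Once cells are lost, a blank stain says nothing about the allele. Use an antibody, since the Lhx5 allele still gives an in situ signal where its protein is undetectable.

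4. Measure nuclear volume at E18.5 in the same four genotypes, with the slides coded. Score the ventromedial nucleus itself, because a neighbouring region can keep its markers despite a faulty allele.

5. If the Cre-negative homozygotes are abnormal, run a PCR for the deleted allele, which the Cre parent could have transmitted. If it is absent, report that the floxed allele is impaired by itself, and attribute only additional damage to Cre.

If both homozygous groups lack the nucleus, give up the lineage claim for this line. It can still serve for general loss-of-function work, without being called a complete null. A different allele or tissue-specific rescue would be the next thing to try, and you should sequence the allele and its cDNA before any redesign. If protein and anatomy are normal without Cre, and only Cre;fl/fl embryos have the defect, conclude that the Nkx2.1 lineage needs the factor.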